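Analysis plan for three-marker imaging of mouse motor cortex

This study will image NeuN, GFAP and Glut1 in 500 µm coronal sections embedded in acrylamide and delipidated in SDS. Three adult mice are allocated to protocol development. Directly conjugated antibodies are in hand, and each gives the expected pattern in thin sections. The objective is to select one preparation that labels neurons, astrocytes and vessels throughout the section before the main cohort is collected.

**Primary factor.** Clearing time will be selected from each antibody's depth profile. Labeling is expected to be best at one to two days and shallower at three, probably owing to epitope damage. Transparency, DAPI and surface staining will not be criteria, because all can look satisfactory in over-cleared tissue. The evidence covers few antibodies and is inconsistent across laboratories, so this expectation will be tested locally.

**Reference preparation.** Tissue will be fixed in 4% paraformaldehyde (PFA) at 4°C for 48 hours and embedded in 4% acrylamide without PFA. Delipidation will last 48 hours at 37°C in 200 mM SDS with 20 mM each of sodium borate and sodium sulfite, pH 8.5–9. A one-day wash in PBS with 0.2% Triton X-100 will be followed by one hour at 50°C in that buffer. Antibodies will be applied at 5 µg/mL at room temperature.

**Comparisons.** Every mouse will contribute sections cleared for 24, 48 and 72 hours. Further sections will differ from the reference only in gel PFA, heating or staining temperature. Staining will be limited to 22 hours to expose unequal penetration. Full-thickness stacks will share acquisition settings for each marker.

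**Outcomes.** Each optical plane will be segmented, and its corrected signal calculated as follows.

S(z) = mean intensity inside the mask − mean intensity outside the mask

The primary outcome is the depth z at which S falls to half its maximum, compared within each mouse. Peak S will accompany it, because epitope loss reduces antibody depletion and can falsely suggest improved penetration. Stained area will be compared only where a target is evenly distributed.

**Decision.** Changes that improve labeling without substantially impairing any marker will be combined. The resulting protocol must label the center of a 500 µm section after three days of staining. Markers with incompatible requirements will be assigned separate sections.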